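A structural biologist who sees a cross-linked complex split on a native gel naturally assumes that the batch is ruined. Yet it may be whole in solution, with electrophoresis possibly parting an interface that the reagent has weakened.

Gel filtration can mislead similarly. Proteins held together by opposite charges separate as salt screens their attraction and the column dilutes them, so real partners appear indifferent. In both cases, handling undoes a delicate association.

Consider a worked case.

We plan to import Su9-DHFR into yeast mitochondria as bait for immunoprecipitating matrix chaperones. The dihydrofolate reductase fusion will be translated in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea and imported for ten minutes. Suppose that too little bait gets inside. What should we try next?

This precursor also undergoes a disruptive step that weak partnerships are unlikely to survive. Precipitation and urea correspond to the gel or column, and the partners at risk are targeting factors from the lysate. Their loss could make a good bait look unusable. Lowering the salt, which helps on the column, is no answer to a denaturant.

Try omitting the treatment. It reduces import with the strong Su9 presequence, probably by removing those factors, although this mechanism is better supported for Oxa1. Add undiluted lysate directly to energised mitochondria prewarmed to 30°C, and mix at once. Compare treated and untreated portions of one translation, including controls without membrane potential, and choose whichever gives more protease-protected mature protein.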